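**Handout: Uneven coverage**

A hasty reader, seeing a fungus infect normally despite a construct silencing five genes, would call those genes dispensable. Yet genes silenced in culture can escape inside the plant, possibly because the family's members regulate one another.

Similarly, a cell given four premixed plasmids may glow with one reporter while failing to express the others, for unknown reasons. Counting every glowing cell as complete understates output per cell. Both mistakes assume that a treatment covers everything it was aimed at.

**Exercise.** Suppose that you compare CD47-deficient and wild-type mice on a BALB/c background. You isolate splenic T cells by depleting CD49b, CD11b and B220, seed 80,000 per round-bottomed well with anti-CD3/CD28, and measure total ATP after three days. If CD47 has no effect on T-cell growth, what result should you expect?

**Solution.** Depletion is being trusted to work equally in two settings, although whatever escapes will join the measurement. The mutant spleen, like the plant, is the unchecked setting, and the cell count, like the lone reporter, vouches for too much.

In C57BL/6 mice, immature NK cells lacking all three markers pass through, are commoner in knockouts, and divide more in knockout cultures. Suspect this in BALB/c too. Fewer seeded T cells would lower ATP and NK growth would raise it, so a false difference could go either way.

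Stain both genotypes after isolation and at harvest for CD3, CD4, CD8 and NK markers. BALB/c requires NKp46 and CD122 in place of the usual NK1.1. Seed 80,000 divided by the CD3+ fraction, and measure dye dilution within NKp46-negative CD4+ and CD8+ cells.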